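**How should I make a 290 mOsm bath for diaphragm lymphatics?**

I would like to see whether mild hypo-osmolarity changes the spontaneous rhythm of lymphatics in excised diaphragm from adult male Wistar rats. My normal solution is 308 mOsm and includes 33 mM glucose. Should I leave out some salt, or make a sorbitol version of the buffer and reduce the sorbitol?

**Best answer:** Put mannitol in your control and withdraw that. Reaching 290 mOsm by cutting NaCl nearly arrests these vessels. Swapping your glucose for sorbitol costs about half their frequency, and because the slowing depends on dose, withdrawing sorbitol mixes a dose change into your osmotic step.

Both baths need 119 mM NaCl, 25 mM HEPES, 5 mM KCl, 2 mM each of CaCl2 and MgCl2, and 16.5 mM glucose (pH 7.4, 37°C). Add 16.5 mM mannitol for 308 mOsm or 1 mM for 290, and read both on an osmometer.

High glucose (23 mM) slows mouse popliteal lymphatics, and 16.5 mM has yet to be cleared in your tissue. Compare it with about 5 mM beforehand. Matching rates mean you can keep it; otherwise reduce it, restore osmolarity and revalidate.

Then take a 5-minute baseline, switch once per specimen, and judge peak and late frequency against baseline and controls of the same age in the bath. Stop about 20 minutes after the tissue first meets mannitol, counting equilibration.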